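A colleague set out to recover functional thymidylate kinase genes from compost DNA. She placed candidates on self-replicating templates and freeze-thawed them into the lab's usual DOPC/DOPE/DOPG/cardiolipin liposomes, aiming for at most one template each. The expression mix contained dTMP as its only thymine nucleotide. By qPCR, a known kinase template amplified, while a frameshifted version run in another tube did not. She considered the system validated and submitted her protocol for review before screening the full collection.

These controls show that replication needs the kinase, but they cannot show that the benefit stays with its gene. Nucleotides may leak despite their charge, allowing nonfunctional candidates to amplify beside producers. Single-template loading offers no protection against that. The essential revisions are a tighter membrane and a mixed-population control.

1. Begin with 30 mol% cholesterol, which lowers permeability. For 10 mg of lipid, combine 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol.

2. Make one liposome preparation with the known kinase and another with the frameshift. Incubate each by itself, plus a 1:1 mixture assembled after the final thaw. Include DNase outside the vesicles. Do not pool the templates beforehand, because co-encapsulation would look like cross-feeding.

3. Run template-specific qPCR at the start and end. Compute A = E^(Ct_start − Ct_end), with E the amplification factor per cycle. A higher frameshift A in the mixture than alone indicates cross-feeding. Enrichment is A_active/A_inactive within the mixture.

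4. Replicate the whole comparison in both the original and cholesterol membranes. Adopt the one with the highest enrichment that still returns enough active DNA. If the frameshift continues to benefit heavily, try diluting or sequestering escaped product and measure again.

5. Next, encapsulate premixed control templates. A drop in enrichment suggests that they are sharing vesicles, so reduce the DNA concentration.

6. Budget for several rounds. Each multiplies the active-to-inactive ratio by roughly the enrichment factor, so even a twofold improvement becomes about eightfold over three rounds.

Cholesterol is likely to leave some cross-feeding. Its support is limited to one enzyme at one cholesterol level, with leakage inferred from replication, so her own mixing result should settle the choice. She might do without it for a protein product or one bound inside the vesicle, but free thymidine nucleotides are neither.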